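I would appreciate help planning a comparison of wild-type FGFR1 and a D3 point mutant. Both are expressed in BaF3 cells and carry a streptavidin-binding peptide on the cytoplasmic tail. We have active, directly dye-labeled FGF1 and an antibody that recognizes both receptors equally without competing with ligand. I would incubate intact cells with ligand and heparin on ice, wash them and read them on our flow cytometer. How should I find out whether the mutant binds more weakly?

Your labeled FGF1 suits this experiment. Ligand choice becomes a concern when FGFR1 is pulled down on streptavidin-agarose, since FGF1 can attach to the support itself and then elute with the receptor-bound fraction. There I would begin with FGF2 and run empty beads in parallel. Your receptors stay on intact cells and the dye is read directly, so no resin is involved and the tag plays no part.

Run an ordinary binding titration:

1. Prepare a broad FGF1 dilution series, keeping heparin and cell number constant.
2. Incubate both lines and parental cells on ice until the signal stops rising.
3. Wash every sample identically in cold buffer and promptly record median fluorescence from live, single cells.
4. Subtract the parental value at each concentration, then divide by the surface receptor signal from your antibody.
5. Fit the curves and compare apparent dissociation constants across independent experiments.

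Include concentrations well below saturation, where a weaker receptor is easiest to distinguish. A reproducible shift toward higher concentrations would support weaker binding by the mutant.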